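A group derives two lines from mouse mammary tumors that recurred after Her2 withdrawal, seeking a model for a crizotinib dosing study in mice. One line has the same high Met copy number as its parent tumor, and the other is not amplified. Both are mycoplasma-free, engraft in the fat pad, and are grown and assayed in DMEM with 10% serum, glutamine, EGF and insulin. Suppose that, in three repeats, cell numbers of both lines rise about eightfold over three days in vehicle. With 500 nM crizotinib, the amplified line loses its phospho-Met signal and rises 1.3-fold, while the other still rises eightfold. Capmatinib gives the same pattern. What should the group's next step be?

An eightfold rise over three days means both lines double about daily in vehicle. Under crizotinib, the amplified line manages less than half a doubling in total, while the other still completes three. That is a large, repeated difference between lines with matched baseline growth.

Cell number reflects division minus death and detachment, so general toxicity could produce a low count too. However, the unamplified line is untouched at the same concentration. Crizotinib also inhibits ALK and ROS1, but capmatinib is much more selective for Met and reproduces the pattern. A phospho-Met signal can fall because cells are lost, or include related kinases through antibody cross-reaction, yet neither explains why two different inhibitors selectively stop the amplified line. The 1.3-fold rise could represent arrest or balanced growth and death, so I would not promise tumour regression.

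Could the medium be hiding something? EGF, insulin and serum can supply signals that bypass Met, but the amplified line responds despite them. They might conceal slight dependence in the other line, which would hardly undermine its use as a comparator. Stripping the medium would therefore not change my decision.

The amplification matches the parent tumour, arguing against a culture artefact, and mycoplasma and engraftment are already settled. These are mouse cells going into mice, so there is no species mismatch with host HGF. What remains unknown is whether tolerated doses keep enough free drug in the tumour, and that is the purpose of the proposed study.

The group should go ahead with the crizotinib dosing study, randomising mice with established amplified fat pad tumours to vehicle or a range of doses, with the unamplified line as a comparator at vehicle and top dose. My one check would be tumour phospho-Met relative to total Met across the dosing interval. I am very confident of Met dependence in culture, and fairly confident of dose-dependent growth inhibition in mice.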